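Capping cysteine with a reactive chemical is meant to preserve this amino acid, so that its free level in cells can be measured. But the chemical also draws cysteine out of a reversible complex with pyruvate. Free and stored material arrive in one signal, and the free amount reads high.

Ecologists meet a similar difficulty when they add up "plant pathogen" DNA in the soil of potted grass. A treatment can seem to change the threat to the grass when the shift comes mostly from one fungus, which probably lives on moss. In both cases, the count takes in more than its label suggests.

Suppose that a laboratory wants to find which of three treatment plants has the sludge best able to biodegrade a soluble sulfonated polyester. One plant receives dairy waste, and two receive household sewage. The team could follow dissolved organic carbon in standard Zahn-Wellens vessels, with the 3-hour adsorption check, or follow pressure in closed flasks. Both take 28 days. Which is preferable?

"Degraded carbon" is another generous label, because it covers everything that leaves the water. Carbon stuck to sludge or glass joins the tally, as stored cysteine and the suspect fungus do. The winning plant might merely have the most absorbent sludge.

An early check offers little protection, since it examines the polymer before much has broken off. Later fragments probably can stick. The evidence is limited, but removal of such a polyester can be more than double its biodegradation.

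Unlike a list of fungi, a carbon reading cannot be sorted into its contributors afterwards, so the team should choose the closed flasks. These need CO₂ traps, 100–500 mg sludge solids per litre, and 2.5–4 mg solids per mg test carbon, with separate blanks for each sludge. The team should measure starting and final dissolved carbon in the same flasks, and rank the plants by the extra oxygen consumed with the polymer.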